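Under blue light, the catalyst deazaflavin oxidises the solvent DMSO and hastens its own breakdown. Chemists who compare catalysts in DMSO-rich mixtures, chosen to dissolve iridium complexes, therefore underrate it. It does better in aqueous buffer. In general, a condition chosen for one candidate can handicap another.

**Exercise.**

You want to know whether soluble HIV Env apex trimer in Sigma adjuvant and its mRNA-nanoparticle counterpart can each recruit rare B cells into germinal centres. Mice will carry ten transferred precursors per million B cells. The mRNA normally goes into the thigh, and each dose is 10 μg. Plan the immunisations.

**Solution.** These candidates also differ in kind, so copying one's conditions may suppress the other. The route corresponds to the solvent, and the thigh is the mRNA's home ground. Using it for both would make a working protein look inactive. That direction is known only from experience, and loss of trimer structure is an untested explanation.

This protein barely primes intramuscularly, but the same dose works intraperitoneally. Mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, and inject intraperitoneally 24 hours after transfer. Give mRNA in the thigh, and add intramuscular protein as a route control. On day 13, collect spleens after intraperitoneal injection and inguinal nodes after thigh injection.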